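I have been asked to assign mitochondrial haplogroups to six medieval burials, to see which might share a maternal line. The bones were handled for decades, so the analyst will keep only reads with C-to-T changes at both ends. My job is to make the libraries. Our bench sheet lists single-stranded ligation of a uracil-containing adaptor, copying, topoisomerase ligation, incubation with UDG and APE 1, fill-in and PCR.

Those haplogroups depend on damage surviving at both ends. Our incubation destroys adaptor dimers, but UDG also attacks the bones' uracils, even after copying. I could lose the 3′ signal and leave the filter almost nothing, despite normal yield, mapping and 5′ damage.

I will order the adaptor with an abasic dSpacer replacing its uracil, skip both enzymes and use uracil-tolerant polymerases. Dimer suppression will be weaker at very low input, so I need a blank and dilutions. Since the evidence is slim, I will check both ends by shallow sequencing first.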